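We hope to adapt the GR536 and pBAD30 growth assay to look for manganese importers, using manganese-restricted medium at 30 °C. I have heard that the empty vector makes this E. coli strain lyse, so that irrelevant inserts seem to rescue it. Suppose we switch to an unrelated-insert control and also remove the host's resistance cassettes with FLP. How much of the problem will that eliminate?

Plan for a reduction, with some lysis possibly remaining. In iron-restricted medium at 37 °C, an unrelated insert reduces lysis, and excising the FRT-flanked cassettes greatly reduces the lysis caused by empty vector. Neither change removes prophage ϕ80. The lysis also occurs in rich medium, so leaving iron restriction behind is no assurance of escaping it. How well the repairs carry over to manganese restriction at 30 °C needs checking.

Take the original and cassette-free hosts, each with no plasmid, empty pBAD30 and the unrelated insert. Grow all six at 30 °C in manganese-restricted and replete media without antibiotic, recording OD600 roughly every six minutes. Compare stalls and dips below about 0.25 on linear plots. Any extra dip relative to the matching plasmid-free host shows how much of the vector problem is left.

Run the screen in the host whose control curves agree best, retaining the plasmid-free and unrelated-insert cultures on every plate. Advance a gene to manganese-uptake measurements only when it beats both specifically under manganese restriction.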